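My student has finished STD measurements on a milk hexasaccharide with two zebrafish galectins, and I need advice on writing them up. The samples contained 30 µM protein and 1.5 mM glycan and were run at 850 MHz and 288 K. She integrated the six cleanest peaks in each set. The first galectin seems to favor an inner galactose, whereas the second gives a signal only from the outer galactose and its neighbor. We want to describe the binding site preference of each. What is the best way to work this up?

Most people would divide each difference peak by its reference, scale to the largest, and announce that the second galectin prefers the chain end. That assumes every contacting proton remains observable. Yet a sugar stacked on tryptophan can shift so much on binding that exchange smears out its signal and its STD. The extra width in fast exchange is roughly pΔω²/(πk), with bound fraction p, shift Δω in radians per second and exchange rate k. At your high field, even a small bound fraction can matter.

Start by setting aside the six chosen peaks, since picking clean ones may have excluded the best evidence. Acquire a protein-free spectrum in your buffer at 850 MHz and 288 K. Anything broad there stays undetermined.

Next, superimpose it on each galectin's off-resonance spectrum, including one acquired without relaxation filtering, which hides broad lines. Check all assigned peaks for lost height and added width, especially those of the inner galactose.

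Where there is no marked selective change, use (I_off − I_on)/I_off and normalize to the top proton. Build-up slopes help with longitudinal relaxation differences, though they bring back no lost peaks.

Where a galectin severely broadens specific protons, give up its percentage map. Draw the glycan with those protons flagged as likely involved and their STD as unmeasurable, never zero. Flag clear STD in a second color. Should the inner galactose broaden while the outer shows STD, write that both probably bind, perhaps through different registers or domains. "No contact detected" requires a sharp residue without STD. The two proteins can be compared numerically only if both pass.

This interpretation rests on limited evidence, so add lactose as a competitor and look for sharpening, then vary the temperature to test for exchange. General broadening suggests shimming, viscosity or aggregation, and broadening by itself establishes neither distance nor binding strength.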